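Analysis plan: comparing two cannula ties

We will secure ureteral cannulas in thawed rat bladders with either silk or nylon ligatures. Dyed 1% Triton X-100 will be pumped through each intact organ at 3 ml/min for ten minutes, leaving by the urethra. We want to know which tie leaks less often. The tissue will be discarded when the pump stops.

The bladders will remain whole and be allowed to fill. Filling is a problem when a thawed rat bladder is being turned into a scaffold, because it leaves more DNA and less collagen and glycosaminoglycan per wet weight than drainage through a cut apex. Here the tissue goes to waste after ten minutes, and its composition enters no outcome. Opening the apex would also release the back pressure that helps reveal a poor seal.

We will assign silk to one ureter and nylon to the other in each bladder, choosing sides at random. After priming the lines and blotting the tissue, we will place white filter paper under each junction and lead the urethral outflow away from it. Dye escaping at a junction will count as a leak, and its time will be recorded. Leaks through the bladder wall will be logged separately.

Since each organ carries both ties, we will analyze the outcomes as pairs using an exact McNemar test. We will run the test on intact bladders as proposed and adopt the tie that leaks less, or the easier one if no difference is clear.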